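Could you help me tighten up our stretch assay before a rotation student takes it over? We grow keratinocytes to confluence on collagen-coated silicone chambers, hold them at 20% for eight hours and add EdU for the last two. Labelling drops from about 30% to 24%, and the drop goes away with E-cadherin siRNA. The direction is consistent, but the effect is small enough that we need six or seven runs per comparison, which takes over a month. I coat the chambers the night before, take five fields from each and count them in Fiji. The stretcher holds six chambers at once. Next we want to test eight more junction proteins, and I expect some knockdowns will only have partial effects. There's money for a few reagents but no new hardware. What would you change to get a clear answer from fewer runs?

I'd first try a longer stretch with a later, shorter EdU pulse. If stretch blocks S phase entry, many cells you label at six to eight hours were already replicating when it began, since S phase lasts roughly eight hours. They could be hiding a much larger effect.

1. Run a time course. Compare stretched and static chambers at 8, 16 and 24 hours, with 10 µM EdU for the last 30 to 60 minutes. Two stretched chambers per time fills the device. Choose the earliest time with a large drop and an intact sheet, then confirm that E-cadherin siRNA still abolishes it.

2. Try inhibiting focal adhesion kinase (FAK). Stretch also loads matrix adhesions, where FAK can promote cycling and offset junctional inhibition. This varies between cell types, so pilot stretched and static pairs with vehicle or 10 µM PF-573228, present from two hours before stretch onward. Check that stretch raises phospho-FAK (Tyr925) and the inhibitor prevents this. If the drop widens and static sheets stay attached and cycling, use it throughout the screen.

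3. Count more cells. With 500 nuclei per chamber, sampling alone gives a standard error of nearly three points on your six point difference. Aim for 3,000 or more across 15 to 20 preset central fields, using one Fiji macro or StarDist.

4. Standardise the sheets. Fix the seeding number, time since confluence and last feed. Record nuclear density, since a knockdown that thins the sheet can change labelling by itself.

5. Reserve the stretcher for stretched samples. Keep matched static chambers beside it, seeded from the same transfection. Each run then takes non-targeting siRNA, E-cadherin siRNA and four candidates, so three replicates of all eight take six runs. Rotate positions.

6. Compare within runs. Test each knockdown's log ratio of stretched to static labelling against that of the non-targeting control. Losing significance doesn't demonstrate rescue, and partial effects will need extra repeats, so save those for the best candidates.

I'd spend the money on the FAK pilot, siRNA pools and knockdown validation, then confirm hits with individual siRNAs.

If neither pilot widens the gap, check with ink dots that the membrane holds its strain. Then try withdrawing growth factors overnight and restoring them as stretch begins, so more cells approach S phase together. Have the student reproduce the two control conditions before starting the screen.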